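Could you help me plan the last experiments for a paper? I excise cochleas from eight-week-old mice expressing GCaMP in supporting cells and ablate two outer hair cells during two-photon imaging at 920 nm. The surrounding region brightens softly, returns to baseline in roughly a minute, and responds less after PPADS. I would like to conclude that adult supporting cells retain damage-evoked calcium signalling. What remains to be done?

Such brightening can come from GCaMP or from the injured tissue itself, probably through cell shrinkage that changes its optics. Both last about a minute and weaken in PPADS, so your observations fit either source.

Repeat the ablations and drug treatment in several indicator-negative littermates, keeping age, turn, depth, power, gain and lesion size identical. Compare background-subtracted ΔF, because dim baselines exaggerate ratios. Claim calcium if the response follows expressing cells and both its amplitude and its reduction by PPADS clearly exceed those in the negative animals.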